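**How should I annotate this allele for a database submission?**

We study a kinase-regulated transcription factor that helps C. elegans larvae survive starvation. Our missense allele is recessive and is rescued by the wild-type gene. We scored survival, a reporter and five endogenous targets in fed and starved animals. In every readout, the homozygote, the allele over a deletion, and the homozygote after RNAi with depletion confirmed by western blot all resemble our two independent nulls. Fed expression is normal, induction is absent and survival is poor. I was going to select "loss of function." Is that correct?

**Accepted answer**

Yes, select loss of function.

The time to hesitate is when a missense allele of a signal-controlled factor has been classified only from recessiveness, rescue and survival after RNAi. Some of these proteins repress until the signal arrives, and one trapped in that state can pass all three tests. It reveals itself by being more severe than a null, and by improving when the mutant protein is removed.

Your allele behaves like the nulls in every readout, whether or not you deplete its product. There is therefore no extra harmful activity to explain, and the ordinary interpretation holds. I would prepare the entry as follows.

1. Identify the substitution, the transcript used for numbering and the strain background.

2. Record that the allele is recessive, and name the rescuing construct. Say whether rescue was complete or partial.

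3. Choose loss of function, citing the comparison with both nulls as your main evidence. Include the allele over the deletion, because it shows that the result holds with a single mutant copy.

4. Attach the RNAi result together with its western blot. Readers need to see that the protein was depleted before they can interpret an unchanged phenotype.

5. Enter expression and survival as separate phenotypes, and state the feeding condition for each. Normal expression in fed animals belongs in the record too.

6. Describe the gene as required for inducing these targets during starvation and for normal starvation survival. Base that statement on the nulls.

In the comments field, "behaves as a null in the assays tested" is accurate. I would avoid adding that the normal protein never represses, because background signaling in fed larvae could conceal such a role. That is a separate question about the gene, and it does not affect the class of your allele. You can submit with the data you have.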